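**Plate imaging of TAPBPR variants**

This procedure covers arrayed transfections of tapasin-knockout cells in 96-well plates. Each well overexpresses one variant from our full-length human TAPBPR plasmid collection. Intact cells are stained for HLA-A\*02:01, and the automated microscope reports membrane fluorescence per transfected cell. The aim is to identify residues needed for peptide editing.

1. **Reclone each luminal domain onto the HLA-G transmembrane domain.** This allows surface delivery and makes rescue depend on engaging folded MHC-I. With the native anchor and tail, even the TN6 mutant, which has lost that binding, gives bright wells, probably by assisting nascent molecules inside the cell.
2. **Reserve wells for five controls.** Include empty vector, plus wild type and TN6 with each anchor. Evidence for their behavior is limited to one overexpressing cell line, so it needs local verification.
3. **Normalize membrane intensity.** Use (variant − vector)/(wild type − vector), matching the anchors, because the formats report different activities.
4. **Accept a plate only if wild-type chimera rescues and TN6 chimera scores near zero.** Otherwise, brightness cannot stand in for editing. Bright native TN6 wells are expected.
5. **Stain parallel wells for surface and total TAPBPR.** A dark well may reflect expression or localization.
6. **Verify important residues with purified ectodomains.** Imaging supplies a proxy, whereas a peptide-loading assay measures exchange directly.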